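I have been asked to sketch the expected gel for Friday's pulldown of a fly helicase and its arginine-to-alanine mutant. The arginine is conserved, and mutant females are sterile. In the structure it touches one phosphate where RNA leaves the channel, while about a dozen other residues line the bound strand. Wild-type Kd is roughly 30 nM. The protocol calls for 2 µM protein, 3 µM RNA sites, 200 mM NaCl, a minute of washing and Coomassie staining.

The usual reasoning runs from conserved arginine to sterile flies to faint band. That could underestimate recovery severalfold, because it ignores the dozen remaining contacts and our high concentrations.

I should calculate occupancy first. With P for protein, R for sites and S = P + R + Kd, it is [S − sqrt(S² − 4PR)]/(2P). I get 97% at 30 nM and 82% at 300 nM. I would barely notice that difference by eye.

Next comes washing, which retains exp(−koff × t) if nothing rebinds. Supposing a dissociation rate of 0.003 per second, I keep 84% after a minute, or 70% if the mutant leaves twice as fast. A faint band needs something like tenfold faster release. Neither one exit contact nor this moderate salt justifies assuming that.

So I will draw the mutant band nearly as dark as wild type. Experience elsewhere is mixed, so I will mark it provisional and book a gel-shift titration with trace RNA. The sterility might instead reflect a lost protein contact.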